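## Mislocalization or just low replication?

With at least one hepatitis C isolate replicating in Huh7 cells, the NS5A mutant S225A clusters around the nucleus, while wild-type NS5A is dispersed. P315A, a mutant in another domain, stays dispersed despite a similar roughly tenfold drop in titer and similarly reduced NS5A. Low replication and low protein levels therefore do not explain the clustering on their own.

A common way to rule out low replication is to express the mutant from a plasmid, as part of the NS3-5B polyprotein. Relying on that alone risks a wrong conclusion about replicating cells. Some NS5A mutants cluster when expressed from plasmids but not in replicons. S225A reportedly looks normal from a CMV-driven plasmid, but this is disputed, since it clusters from a T7-driven one without replication. The reason for the difference is unknown. Use plasmids as a complement, and check either outcome in replicating cells.

## Imaging beside equally impaired mutants

By default, image your mutant in replicating cells beside wild type and preferably two unrelated mutants with equally reduced replication and protein levels. A workable recipe for hepatitis C is to electroporate full-length RNA, match the mutants by titer and Western blot, and image at 96 hours.

Choose controls with a known RNA replication defect. Take them from a separate region, because neighboring mutants can share the phenotype, as S232A and S235D do.

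Score position and abundance separately in randomly chosen cells. Staining for the lipid PI4P falls with both S225A and P315A, but of the two, only S225A makes it perinuclear.

S225A also clusters in a subgenomic replicon. Whether the pattern extends to other genotypes, cell lines or viruses is unproven, so establish matched controls afresh there.

## Checking your own mutant

Results differ between labs and expression systems, so check yours. Confirm that replication and protein levels match at the imaging time, then score position blind in cells with similar total viral staining. If only your mutant shifts, low replication alone does not explain it; confirm with a second control and independent repeats. If a control also shifts, specificity is unproven, so try another control and plasmid expression beside wild type.

Whatever a plasmid shows, claim mutation-specific mislocalization during replication only when your mutant shifts in replicating cells and equally impaired, unrelated mutants do not.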